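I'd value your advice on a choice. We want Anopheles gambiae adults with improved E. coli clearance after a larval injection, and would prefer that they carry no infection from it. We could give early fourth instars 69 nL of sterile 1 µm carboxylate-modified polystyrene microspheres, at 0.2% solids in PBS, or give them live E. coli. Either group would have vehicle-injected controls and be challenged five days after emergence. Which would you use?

Any effect of the puncture will show in your vehicle controls, so that needn't decide it.

Choosing something lifeless to avoid a lingering infection can cost you the effect, if the host disposes of it too early. That is probably why heat-killed E. coli, injected into these larvae, does next to nothing for the adults.

For that to happen, the material has to be degradable, and mosquitoes cannot break down polystyrene in their body cavity. These beads supply a lasting stimulus without infection, and you can expect adult loads around 60% lower. Take the nonliving option, and inject the microspheres into the mesothorax at the volume and concentration you propose.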